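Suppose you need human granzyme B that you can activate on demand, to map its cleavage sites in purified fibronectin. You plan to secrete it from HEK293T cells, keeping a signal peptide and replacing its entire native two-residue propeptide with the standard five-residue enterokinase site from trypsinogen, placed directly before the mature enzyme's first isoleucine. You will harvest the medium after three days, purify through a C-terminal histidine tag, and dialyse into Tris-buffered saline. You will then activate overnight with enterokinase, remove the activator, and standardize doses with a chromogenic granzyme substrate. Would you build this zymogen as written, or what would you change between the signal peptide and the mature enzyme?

Granzyme B becomes active when the free amino group of its first isoleucine inserts into the protein and forms a salt bridge. The native Gly-Glu dipeptide prevents this simply by occupying that amino group, so Asp-Asp-Asp-Asp-Lys should block it equally well. Two residues are unlikely to provide a folding function that would be lost on replacement.

Signal peptidase acts first. Its main requirements are small residues at the minus one and minus three positions, both of which remain within the retained signal peptide. Acidic residues immediately downstream are well tolerated, and cleavage after the lysine is strongly disfavoured. The expected secreted product therefore carries the intact five-residue extension.

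The longest opportunity for unwanted activation is the 72 hours in medium. However, the extension contains no furin motif, and its four aspartates greatly slow cleavage by ordinary trypsin-like proteases. Self-processing merits consideration because granzyme B cuts after aspartate, but it prefers a hydrophobic residue at P4, which this extension cannot supply. Such a cut would also leave lysine blocking the isoleucine, so a trace of active enzyme could not amplify itself.

Enterokinase, by contrast, meets nearly its natural substrate, a short acidic amino terminus ending in a Lys-Ile bond. No spacer should be needed. At an illustrative molar ratio of 1:100, each activator molecule needs only about six turnovers an hour to finish overnight, leaving ample margin for slowing by saline. Any remaining zymogen is essentially inert and is discounted by dosing on activity. The C-terminal tag is unaffected by activation, and removing enterokinase limits stray fibronectin cuts, which would in any case follow basic residues and be distinguishable from granzyme cleavage after aspartate.

Build the zymogen as written, with nothing added between the signal peptide, the enterokinase site and the first isoleucine. It is very likely to be secreted inactive and to activate on demand.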